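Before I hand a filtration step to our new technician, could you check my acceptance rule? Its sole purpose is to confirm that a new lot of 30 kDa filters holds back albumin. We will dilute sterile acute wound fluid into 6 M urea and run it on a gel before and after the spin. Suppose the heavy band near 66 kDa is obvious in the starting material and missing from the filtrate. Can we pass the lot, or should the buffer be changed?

Pass the lot on that result. Intact albumin is more than twice the nominal cutoff, and its absence from the filtrate is exactly what the membrane is supposed to achieve.

The buffer becomes a concern when you use the filtrate to judge the small endogenous peptides in acute wound fluid. For that purpose, urea alone gives fewer bands and identifications, and you would add 0.05% RapiGest. Your test concerns only a large protein that should stay behind, so its missing band says nothing against the extraction.

Have the technician save some of the diluted fluid, then spin the rest through a rinsed filter at 14,000 g for 30 minutes. Run the saved input, the filtrate and the retained fraction beside a size marker, adjusting the loads to represent the same amount of original fluid. Albumin should appear in the input and retained fraction, with the filtrate clear at that position. When it does, file the gel image with the lot number and release the filters for use, leaving the test buffer as it is.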